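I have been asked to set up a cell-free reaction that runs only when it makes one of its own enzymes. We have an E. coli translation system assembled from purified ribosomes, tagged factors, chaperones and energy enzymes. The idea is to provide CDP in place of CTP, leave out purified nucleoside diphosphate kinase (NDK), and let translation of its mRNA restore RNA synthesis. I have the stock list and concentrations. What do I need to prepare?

Proteins purified from E. coli can bring host NDK with them, and at micromolar working concentrations a 0.1% impurity means nanomolar enzyme. Merely skipping the NDK tube could therefore leave my readout running without the gene.

My biggest decision is to drop trigger factor too. This chaperone can retain high NDK activity after purification that cleans other proteins, and translation works without it. If a product ever needs it, I will use only a batch that tests clean.

I will test every component before and after cleaning, at twice its working concentration, with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C. The buffer is 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. I will read ATP fluorometrically, including controls without CTP because myokinase makes ATP from ADP alone.

The remaining tagged proteins get two successive affinity columns, starting with high-salt, nonionic detergent washes that I can adjust by assay.

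For ribosomes, my base buffer is 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. I will dilute them twentyfold in this plus 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol, pellet at 150,000 g for two hours at 4°C, then rinse and dissolve in base buffer with 30 mM KCl. After repeating the wash, I will do three rounds of tenfold dilution in that low-salt buffer and concentration on a 30 kDa filter.

Next I will compare the assembled mixture with a blank and 1.6 and 16 nM NDK, and confirm that NDK mRNA stimulates RNA synthesis. Yield may fall, so I will measure it and save some less purified mixture for gels.

This rests on one laboratory's preparations. Whether creatine kinase and myokinase must go is unsettled, so I will measure background CTP formation with and without each.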